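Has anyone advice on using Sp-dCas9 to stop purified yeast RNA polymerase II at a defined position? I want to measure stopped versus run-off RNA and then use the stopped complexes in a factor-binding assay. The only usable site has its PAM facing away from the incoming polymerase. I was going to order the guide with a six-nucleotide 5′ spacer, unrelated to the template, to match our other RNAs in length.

Skip the spacer. With E. coli polymerase at one target, six unpaired 5′ nucleotides weaken the PAM-distal block you would be relying on, while sparing the PAM-proximal one. In that system, without GreB, adding the reverse complement of the guide's first six or seven bases to its 5′ end lowers read-through from roughly 40% to 10%. Neither effect is established for Pol II. Order a plain guide and that inverted-repeat version, compare them in replicate single-round reactions at equal occupancy beside a no-dCas9 control, and use whichever blocks better.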